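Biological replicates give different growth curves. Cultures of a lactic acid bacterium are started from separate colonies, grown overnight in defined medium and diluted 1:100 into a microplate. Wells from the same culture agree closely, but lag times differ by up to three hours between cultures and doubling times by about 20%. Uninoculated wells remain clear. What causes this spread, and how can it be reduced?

Most likely, your overnights are in different physiological states. Colonies supply different numbers of cells, so cultures reach stationary phase at different times and spend unequal periods in their own acid. A fixed 1:100 dilution then transfers different numbers of live, variably stressed cells.

Inoculate from exponential cultures instead. Make five or six tenfold serial dilutions of each colony in defined medium, grow overnight, and pick the tube at about OD600 0.2 to 0.5 next morning. Start every well at OD600 0.01 in the same batch of prewarmed medium. If you must use stationary cultures, lower the preculture sugar to about 0.2% to limit acidification.

Analysis may explain part of the doubling time spread, so subtract blanks and fit log OD over the same OD window for every curve. Heritable differences between colonies are less likely. If your organism is Streptococcus agalactiae, however, preculture in Todd Hewitt and wash, since even one overnight in some defined media can enrich mutants of the fatty acid synthesis repressor FabT. Sequencing fabT from your current overnights would check this.

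To distinguish these, run the old and new methods side by side from the same colonies, recording preculture OD, pH and viable counts. If the curves converge, preculture history was responsible. If a colony stays slow after restreaking, check its identity and make a fresh stock from a verified, typical clone. A remaining spread of 5 to 10% in doubling time is ordinary.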